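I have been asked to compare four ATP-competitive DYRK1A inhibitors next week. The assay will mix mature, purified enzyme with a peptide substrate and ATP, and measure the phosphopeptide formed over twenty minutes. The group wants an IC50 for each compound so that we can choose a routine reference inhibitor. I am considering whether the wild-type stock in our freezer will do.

The signal comes from folded kinase transferring phosphate to a separate peptide. Purified wild type does that well and responds to conventional inhibitors. I would need cold-expressed Y319E if I were following DYRK1A's own Ser97, which is modified during folding and gains essentially no phosphate in purified wild type. My readout does not depend on that step. I will pre-incubate enzyme with each dilution series, start with ATP, stay in the linear range, and fit four-parameter logistic curves to (compound − no ATP)/(vehicle − no ATP). I am using the freezer stock.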